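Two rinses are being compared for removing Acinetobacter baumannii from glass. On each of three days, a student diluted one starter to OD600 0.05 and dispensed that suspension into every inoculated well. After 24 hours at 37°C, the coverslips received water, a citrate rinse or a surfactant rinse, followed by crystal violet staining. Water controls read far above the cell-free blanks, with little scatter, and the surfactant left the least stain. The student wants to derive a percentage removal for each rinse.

Use the ordinary blank-corrected ratio to each day's water control. The formula follows from how a reading arises.

Let B be the blank absorbance, M the biomass left after water, and k the absorbance per unit biomass. Within the reader's linear range, the control gives C = B + kM. A rinse that removes a fraction f of that biomass gives T = B + kM(1 − f). Subtracting B and dividing cancels kM, so percentage removal is 100 × [1 − (T − B)/(C − B)].

The cancellation requires both groups to share the same expected M. That can fail when starters are handled differently, because static A. baumannii starters produce much more 24-hour biofilm on glass than shaken ones, even at equal OD. Shaking can also leave C − B too small for a reliable ratio, in which case the starter should be grown static.

Here, one suspension supplied all of a day's coverslips, so their history is identical, and the control signal is ample. Calculate removal for each day, then report the mean and spread as loss of stained biomass.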